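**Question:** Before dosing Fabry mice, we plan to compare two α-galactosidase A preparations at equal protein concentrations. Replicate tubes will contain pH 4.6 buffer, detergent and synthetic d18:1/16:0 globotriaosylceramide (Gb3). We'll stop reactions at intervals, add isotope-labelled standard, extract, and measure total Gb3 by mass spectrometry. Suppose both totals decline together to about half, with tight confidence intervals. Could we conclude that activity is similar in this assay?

**Best answer:** Uneven extraction is the obvious worry, but your standard goes in beforehand and corrects for it.

Matching totals can also mislead when they include material that never responds, since that shared remainder makes unequal treatments look alike. This happens in Fabry mouse kidney, where hydroxylated Gb3 survives enzyme infusion. There, preparations should be compared on non-hydroxylated Gb3, with the mono- and di-hydroxylated classes reported separately.

That distortion needs a mixture, however, and your tubes hold one synthetic, non-hydroxylated species. Your total already is the responsive class, and the remaining half is the same molecule as the half digested. So yes, compare the total Gb3 time courses as planned, and report similar activity under these conditions.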